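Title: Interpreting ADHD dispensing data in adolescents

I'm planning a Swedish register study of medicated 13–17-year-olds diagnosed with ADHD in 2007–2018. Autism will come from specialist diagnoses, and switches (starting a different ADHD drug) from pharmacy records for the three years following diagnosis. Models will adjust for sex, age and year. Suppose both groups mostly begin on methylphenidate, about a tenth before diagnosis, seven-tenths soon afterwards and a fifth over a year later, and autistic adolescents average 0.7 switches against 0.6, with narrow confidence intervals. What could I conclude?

The readout responds to a pharmacy dispensing a different ADHD drug within three years of diagnosis. It records neither symptoms nor side effects. If autism made no difference to how treatment proceeds, groups with similar starting drugs and similar time in which to switch should have about the same adjusted count.

Unequal opportunity could create a gap, because the clock starts at diagnosis. Late starters have less time to switch, and those treated beforehand may have early switches missed. However, 0.7 against 0.6 is a difference of about 17%. At a steady switching rate, that would require roughly five extra months of observation after starting treatment, equivalent to nearly all the late starters being absent from the autistic group. Since switches tend to occur early, the imbalance would probably have to be larger still. Both groups have similar timing here, so this trims both counts without plausibly explaining the gap.

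The same signal can also arise for different clinical reasons. Poor response, adverse effects, difficulty swallowing a formulation and adding guanfacine to a continuing stimulant can all produce a new dispensing. Conversely, abandoning an unsuccessful drug without replacing it produces none. Even if the drugs worked equally well in both groups, closer specialist follow-up or readier use of add-ons could supply one extra event per ten patients. This limits the explanation of the difference, although it remains a real difference in switching as defined.

The supported conclusion is that, among medicated adolescents with ADHD, those with diagnosed autism start a different ADHD drug modestly more often, by about ten additional switches per hundred patients over three years, allowing for sex, age and year. That is compatible with somewhat greater difficulty finding a suitable regimen, but it does not establish lower efficacy or poorer tolerability.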